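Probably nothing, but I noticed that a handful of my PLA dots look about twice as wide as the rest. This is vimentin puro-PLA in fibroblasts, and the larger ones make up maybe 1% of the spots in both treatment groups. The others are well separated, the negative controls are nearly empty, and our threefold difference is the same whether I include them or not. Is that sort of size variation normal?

Yes, that is normal. Each dot is a bundle of amplified DNA, and these vary in size. Two neighbouring products can also merge, especially with an abundant target like vimentin, and bright or slightly defocused dots look wider. With only 1% affected in both groups, clean negatives and the same threefold difference either way, there is nothing to fix.

- Keep them in and count each as one dot, using the same threshold and size limits for both groups.
- Report counts per cell or per cell area, since dot size doesn't reliably reflect the amount of protein.

If a future sample has so many dots that they run together, dilute the primary antibodies or shorten amplification for every group in that experiment.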